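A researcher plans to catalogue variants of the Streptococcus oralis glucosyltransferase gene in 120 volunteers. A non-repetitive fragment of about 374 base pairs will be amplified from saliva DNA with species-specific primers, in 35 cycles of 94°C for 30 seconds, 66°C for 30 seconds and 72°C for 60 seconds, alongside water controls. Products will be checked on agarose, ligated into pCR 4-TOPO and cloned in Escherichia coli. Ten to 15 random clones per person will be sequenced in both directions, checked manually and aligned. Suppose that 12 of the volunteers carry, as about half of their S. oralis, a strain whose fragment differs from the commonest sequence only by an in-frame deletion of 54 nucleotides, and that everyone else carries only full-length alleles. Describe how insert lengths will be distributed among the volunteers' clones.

I picture one template strand going through the cycles. It melts at 94°C, binds a primer at 66°C and then has a full minute to be copied, far longer than 374 bases require. Could it lose 54 bases along the way? The polymerase would need to slip between repeats or jump across a stable hairpin. This fragment is non-repetitive and stays hot, so that should be rare, and it would have to happen very early to make up much of a person's product. I would not expect false short alleles at any appreciable frequency.

Does a real 320-base molecule outcompete its longer neighbour? Both have the same primer sites and ample time to finish. Even a 1% advantage per cycle would only move its share from 50% to roughly 59%. Both sizes ligate readily, and because they differ by whole codons, they meet the vector's lethal selection fusion in the same frame. Any preference in E. coli should therefore be modest.

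I expect two discrete insert lengths, about 374 and 320 base pairs. The 108 non-carriers should give only full-length clones. Each of the 12 carriers should give a mixture, with about half or slightly more being short, typically five to eight of their 10 to 15 clones, with sampling scatter. Missing the deletion in a carrier has a probability of roughly one in a thousand or less. Overall, about 5% of clones, roughly 60 to 90 of 1,200 to 1,800, will be short, all showing the same 54-base gap.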